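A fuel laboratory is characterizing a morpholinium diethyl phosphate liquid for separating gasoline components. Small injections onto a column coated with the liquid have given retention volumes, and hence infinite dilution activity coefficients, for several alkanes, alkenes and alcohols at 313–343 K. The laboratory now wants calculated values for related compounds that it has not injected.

Start COSMO-RS with BP-SVP-AM1 for the hydrocarbons and BP-TZVPD-FINE for the alcohols, then test both alongside BP-TZVP. The test follows from how the numbers arise.

Net retention varies inversely with γ∞, and

ln γ∞ = Δμ/RT,

where Δμ is the solute's excess chemical potential at infinite dilution. A model error δ therefore gives

e = ln(predicted/measured) = δ/RT.

About 6 kJ/mol produces a tenfold error. A shared offset leaves rankings intact, so correct ordering cannot validate magnitudes.

Finer quantum chemistry need not shrink δ, probably because the interaction model limits accuracy. Cheap BP-SVP-AM1 tends to leave hydrocarbons low, and BP-TZVP lower still. FINE puts alkanes about ten times too high while handling alcohols, ketones and ethers well.

Accordingly, generate ions and solutes at each matching level. Counting ions separately halves the dilute solute's mole fraction, so halve those γ∞ values unless the software already has. For each family, select the smallest √mean(e²), reading the bias from mean(e). Findings elsewhere are mixed, so let your own retention data decide.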